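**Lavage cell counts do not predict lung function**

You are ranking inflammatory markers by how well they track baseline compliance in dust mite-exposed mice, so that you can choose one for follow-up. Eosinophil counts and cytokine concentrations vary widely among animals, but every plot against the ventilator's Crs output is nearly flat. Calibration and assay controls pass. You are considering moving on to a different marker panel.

**Likely cause:** Crs captures little of the deficit you are trying to explain. Expect a reduction near 3% with oscillometry, 6% with partial loops, and 35% with full-range loops from degassed lungs. Flat Crs plots therefore cannot rule out a marker.

**Remedy:** Keep the panel and repeat the ranking against full-range compliance. This requires new animals, measured one to three days after exposure.

1. After routine mechanics, degas terminally under deep anesthesia, using about five minutes each of pure oxygen ventilation and then airway occlusion.
2. Slowly fill the lungs to 40 cmH₂O, then deflate to −10 cmH₂O.
3. Fit ΔV/ΔP to the same linear deflation interval in every mouse, approximately 3–7 cmH₂O.
4. Reject leaking or incompletely degassed preparations, and perform lavage last.

**Verification:** Compliance should decline as eosinophils increase. Support for this is limited to female BALB/c mice from one laboratory, so confirm it in a small pilot. A correlated marker may be tracking airspace fluid, so do not label it a marker of remodeling without other evidence.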